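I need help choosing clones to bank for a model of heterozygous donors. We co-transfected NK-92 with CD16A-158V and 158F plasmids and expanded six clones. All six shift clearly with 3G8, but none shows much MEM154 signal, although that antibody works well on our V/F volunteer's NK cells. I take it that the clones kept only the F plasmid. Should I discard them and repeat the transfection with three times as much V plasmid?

Deep-sequence CD16A cDNA from all six clones before discarding any. You may already have the clone you need. Even NK-92 cells expressing only V can stain weakly with MEM154, probably because their receptor density is far below that of primary NK cells. Your volunteer's staining does not show that V would be visible on these clones.

1. Amplify a region covering residues 48 and 158. Run parental NK-92, which has endogenous FCGR3A, and controls without reverse transcriptase to detect plasmid or genomic DNA.
2. Calculate the V transcript fraction as V reads divided by the sum of V and F reads. Co-transfection need not give equal proportions.
3. Bank clones with clear 3G8 staining and the balance you want. Repeat the transfection only if none qualifies.

Do not reject a V-containing clone for weak MEM154 staining. That stain offers support only if verified V and F transfectants, matched for host, culture and approximate 3G8 signal, separate reproducibly. Until the reads arrive, record residue 158 as undetermined.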